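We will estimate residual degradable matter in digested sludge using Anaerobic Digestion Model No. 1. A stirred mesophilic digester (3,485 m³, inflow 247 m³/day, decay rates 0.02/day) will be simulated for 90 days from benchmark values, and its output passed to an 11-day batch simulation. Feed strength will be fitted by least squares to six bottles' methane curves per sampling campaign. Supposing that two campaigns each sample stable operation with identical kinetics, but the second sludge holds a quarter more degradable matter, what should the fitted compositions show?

We can first check whether the simulation forgets its starting values. Dividing 3,485 by 247 gives a retention time of about 14.1 days, so 90 days is 6.4 turnovers. Washout alone leaves about 0.2% of an initial mismatch, and adding decay at 0.02 per day brings that to roughly 0.03%. Growing populations can settle more slowly near washout, but we are assuming stable operation. A leftover transient would need to be tens of times larger to compete with a 25% difference.

Now, what do the bottles respond to? Their methane comes from residual substrate and also from decaying biomass, about a fifth of which turns over in 11 days. With no leftover feed at all, we would still see a slow methane tail. ADM1 includes that recycling, however, so it is accounted for in the fit. Faster decay or hydrolysis could mimic richer sludge, but identical kinetics excludes that here. If the second sludge had no extra degradable matter, the two curves and their fits should coincide.

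Finally, can adjusting feed strength reproduce the difference? At fixed retention time and kinetics, degradable particulates and biomass both scale almost proportionally with feed strength, and so does the methane they yield in the batch. Soluble intermediates don't scale that way, since their levels are set mainly by uptake kinetics and dilution, but they are a small pool in a stable digester.

We should therefore see roughly a quarter more degradable matter per volume in the second fitted composition, with a correspondingly higher fitted feed strength and methane curve. The increase should sit mainly in the particulate and biomass pools, with the split between them set by the model, and the 90-day run-in should not appreciably distort it.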